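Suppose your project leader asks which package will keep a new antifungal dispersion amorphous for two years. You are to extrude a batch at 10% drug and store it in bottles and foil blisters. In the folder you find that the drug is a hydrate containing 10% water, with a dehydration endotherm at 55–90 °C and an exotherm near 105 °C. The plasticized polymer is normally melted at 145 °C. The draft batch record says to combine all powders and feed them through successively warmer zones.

Before we choose a package, ask whether the product will be amorphous on day one. Leftover crystals can seed growth, and you might blame the bottle for a manufacturing fault.

Follow a particle down that barrel. It loses water and probably becomes disordered, ideal for dissolving. But the polymer around it is still stiff, so it crystallizes again. What I want you to remember is the order that prevents this: melt the carrier, cool it, add the hydrate, and knead at once.

First, repeat the calorimetry on the lot you will use, because lots with similar diffraction patterns can dehydrate differently. A hydrate that goes straight to a crystalline anhydrate offers no advantage.

Second, give the main throat nothing but polymer and plasticizer, and take them through two kneading blocks at 145 °C.

Third, hold everything from the drug port to the die within the dehydration range, say at 75 °C. Measure the melt, as it can be five to ten degrees warmer. Let rheology and torque guide the plasticizer level toward 1,000–10,000 Pa·s, and assume no help from the liberated water.

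Fourth, feed the drug separately, fully hydrated so that it carries no anhydrous seeds. Multiply dry throughput by drug fraction and divide by one minus the water fraction. For 6 g/min, we get 0.6 divided by 0.9, or 0.67 g/min.

Fifth, put a 90° kneading block right after that port and follow it with long-pitch conveying elements. On an 18 mm machine, begin at 200 rpm with roughly a minute to the die.

Finally, extrude anhydrous drug the same way and compare the products by polarized light microscopy, since diffraction and calorimetry overlook traces. Answer surviving crystals with earlier, harder mixing or lower loading before trying heat.

That check matters because the method rests on a single drug and matrix. Then measure residual water and dissolution, and start your packaging study. Only storage data can establish shelf life.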